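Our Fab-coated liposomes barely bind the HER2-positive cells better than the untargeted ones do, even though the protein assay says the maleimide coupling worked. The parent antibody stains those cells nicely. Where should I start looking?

Start by testing whether the Fab itself still binds, since neither the parent antibody nor the protein assay tells you that. Titrate the starting Fab and a reduced, quenched sample on your cells, detecting with an anti-Fab or anti-light-chain secondary, because anti-Fc won't work.

1. The Fab may have been damaged during preparation. If only the reduced sample fails, use milder reduction, titrating from about two equivalents of TCEP. If both fail, revisit the digestion or expression.
2. The protein may be present but unattached. Free Fab counts in the assay and competes for HER2. Look for a roughly 3 kDa chain shift on a reducing gel, and purify on Sepharose CL-4B. If there's no shift, couple to fresh maleimide liposomes at pH 6.5 to 7.
3. The Fab may be sparse or shielded. Aim for roughly 30 to 50 per 100 nm liposome, on a PEG tether at least as long as the surrounding PEG.
4. Background may be hiding specific binding. If both preparations stain brightly, quench their maleimides with cysteine, lower the dose, and include 1% BSA.

For the next comparison, use fluorescence-matched liposomes for an hour at 4 °C, with a HER2-negative line and a block with excess parent antibody. If direct coupling remains unreliable, couple the Fab to PEG-lipid micelles and post-insert them, checking that binding survives the heating.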